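To measure how often a reverse transcriptase jumps from one template to a chosen second one, biochemists count products of the predicted length on a gel. Yet the enzyme also jumps to other copies of the first template. Those products can be similarly long, so the intended jump is overcounted.

Protein chemists meet a related trap when yeast secretes a disordered protein. Host enzymes can trim the chain, which should speed it through a gel, while attached sugars slow it down. A fragment then passes for the whole protein. In both fields, distance traveled is asked to establish an identity that it cannot establish alone.

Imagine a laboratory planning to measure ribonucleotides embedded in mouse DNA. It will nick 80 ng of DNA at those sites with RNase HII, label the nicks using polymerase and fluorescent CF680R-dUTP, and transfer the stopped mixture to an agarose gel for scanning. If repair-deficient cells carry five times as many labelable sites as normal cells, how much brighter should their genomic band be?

This band, too, is identified solely by where it stops, so anything fluorescent stopping there joins the total. Unused nucleotide runs reassuringly far ahead. However, CF680R-dUTP stocks carry fluorescent impurities that migrate with genomic DNA, as do some batches of Atto680-dUTP. Like the wrong jump or the sugared fragment, they pass for the desired product. Expect exaggerated incorporation and a difference below fivefold, by an amount that only a background measurement can reveal.

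The earlier impostors have to be identified by sequencing, whereas these can simply be filtered out. Before loading, the laboratory should spin every reaction through a P30 gel-filtration column, which holds back small molecules and lets DNA pass. Controls lacking DNA or polymerase get the same dye and the same column. They should be nearly blank, and if they aren't, the reactions need purifying again.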